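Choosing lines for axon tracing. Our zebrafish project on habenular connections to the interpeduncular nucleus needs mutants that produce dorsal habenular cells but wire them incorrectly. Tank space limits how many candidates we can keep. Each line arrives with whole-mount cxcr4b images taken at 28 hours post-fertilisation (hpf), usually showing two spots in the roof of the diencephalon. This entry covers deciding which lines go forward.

1. Accept no line on those spots alone. They are chiefly pineal projection neurons, which can remain when habenular progenitors never form, leaving you no dorsal habenular axons to trace.
2. Repeat cxcr4b near 36 hpf (28.5°C), because habenular expression is strong by then. Require it in virtually every stage-matched sibling.
3. Draw the pineal border on HuC/D- and nuclear-stained confocal sections, and score outside it, so pineal cells cannot qualify a line.
4. Advance lines that also retain habenular brn3a at 48 hpf, excluding tectum, since this shows there are neurons to trace.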